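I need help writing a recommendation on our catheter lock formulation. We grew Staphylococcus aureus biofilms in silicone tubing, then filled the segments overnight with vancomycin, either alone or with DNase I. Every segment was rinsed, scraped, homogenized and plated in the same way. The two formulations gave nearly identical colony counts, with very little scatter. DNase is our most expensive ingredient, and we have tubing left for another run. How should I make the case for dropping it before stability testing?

Hold the recommendation until you have used that tubing. Staphylococcal clumps can survive homogenization, and each yields one colony. Thus CFU = N/k, where N is the number of living cells and k is their mean number per colony-forming particle. If DNase cut k from ten to two, an extra 80% kill would leave your counts unchanged. Low scatter offers no protection against this bias.

The enzyme-only arm and the final step matter most.

1. Prepare vehicle (V), DNase-only (E), vancomycin-only (A) and combination (C) segments. Count the drained lock fluid and rinses as well as the biofilm.

2. Calculate E − V from mean log10 counts. A positive value suggests dispersal, though growth could contribute. Zero does not exclude dispersal, since released cells can wash away.

3. Estimate (C − A) − (E − V) with its confidence interval. A negative value supports enhanced killing only if dispersal inflates counts similarly with and without vancomycin.

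4. Image the top, middle and base of the biofilm, comparing cluster areas and single-cell numbers. Confirm DNA degradation by staining extracellular DNA with TOTO-1 and cells with SYTO 60.

5. Inspect the homogenates you actually plate. If clumping differs, wash out the vancomycin, split samples from every arm, and give half a brief digestion or mild sonication. Choose conditions where counts plateau without harming an already dispersed culture. Confirm that particle sizes now match, then compare counts again.

The subtraction and the extra dispersal step rest on reasoning and need validating in your tubing, so keep those checks in the run.

If the combination now gives fewer colonies, weigh that benefit against its cost. If counts remain equal and the interval excludes a worthwhile effect, you have your case for dropping DNase. For now, write only that recoverable CFU did not differ and that disaggregation could have masked killing.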